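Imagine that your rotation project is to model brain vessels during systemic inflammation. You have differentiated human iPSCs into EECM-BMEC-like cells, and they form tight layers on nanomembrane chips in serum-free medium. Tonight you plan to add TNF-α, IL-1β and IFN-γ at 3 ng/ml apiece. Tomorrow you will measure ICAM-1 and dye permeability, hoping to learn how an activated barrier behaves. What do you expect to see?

Someone who works with these cells would stop at the unit, nanograms. In this preparation, about ten picograms per milliliter of each cytokine is enough for overnight activation. At twenty-five, most barriers fail, and by fifty to a hundred, cells are disappearing. You are about to give three hundred times the activating dose, so tomorrow's dye would probably be running through holes.

Instead, set up zero, one, ten, twenty-five, fifty and a hundred picograms per milliliter, always on the same side. In the morning, go to the phase contrast microscope first. Search the whole living layer and write down whether gaps are bigger or smaller than a cell. Only then measure lucifer yellow passage, compare ICAM-1 with same-day controls and count nuclei. Report the wrecked chips too. Choose a dose where ICAM-1 climbs and the cells stay put.

Why are they so sensitive? Synergy, absent serum and cell type are all untested possibilities. And these numbers describe one line on one platform, which is why you run the series yourself.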